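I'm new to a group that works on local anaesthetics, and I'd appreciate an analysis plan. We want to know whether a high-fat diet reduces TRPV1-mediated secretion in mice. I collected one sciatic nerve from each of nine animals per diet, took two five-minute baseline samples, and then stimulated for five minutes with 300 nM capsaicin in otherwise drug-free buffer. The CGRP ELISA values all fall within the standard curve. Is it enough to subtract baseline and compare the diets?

That is enough. This kind of assay runs into trouble when the stimulus is lidocaine at around 30 mM, which triggers secretion without TRPV1 or TRPA1, partly from internal calcium stores, and conceals deficits that are plain at 10 mM. Your nerves received only submicromolar capsaicin, which acts selectively through TRPV1, so that concern does not apply.

Take the stimulated value minus the second baseline for each animal, plot the individual results, and run a Mann–Whitney test between diets. A lower response in the high-fat group would indicate reduced TRPV1-evoked secretion.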